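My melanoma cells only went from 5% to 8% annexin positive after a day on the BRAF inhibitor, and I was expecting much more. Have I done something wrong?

Probably not. One day is early for a BRAF inhibitor, which usually arrests melanoma cells first and kills over 48 to 96 hours. Your 5% background is healthy, and 8% may be within normal variation.

For the next run, I'd do the following:

1. Sample at 24, 48, 72 and 96 hours with matched vehicle controls, seeding sparsely enough that they stay subconfluent. Typical doses are 1 µM vemurafenib or 100 nM dabrafenib, refreshed at 48 hours without discarding floaters.
2. Pool the medium with gently detached cells, since many of the dead ones float. Stain in calcium-containing buffer with a viability dye, and avoid gating out shrunken cells.
3. Blot for pERK at 2 and 24 hours. If it never falls, check the drug stock and confirm that the line is BRAF V600 mutant. If it falls and rebounds, add about 10 nM trametinib.
4. Count the cells and include a positive control, such as 1 µM staurosporine overnight, so that you can tell arrest from a staining problem.

If pERK stays low and growth stops but annexin barely moves by 96 hours, your line mainly arrests, which is common and a real result. If you need substantial killing, try a more sensitive line or add an MCL-1 inhibitor such as S63845.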